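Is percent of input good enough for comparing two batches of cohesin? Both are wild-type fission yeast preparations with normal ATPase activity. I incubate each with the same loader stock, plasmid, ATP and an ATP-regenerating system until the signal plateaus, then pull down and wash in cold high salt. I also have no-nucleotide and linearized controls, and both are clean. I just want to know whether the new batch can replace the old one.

Yes, it is. Cold washes become misleading when hydrolysis is blocked, for example by ADP·BeF₃ or a Walker B mutation. A stalled cohesin–loader intermediate then encircles DNA and passes for loaded cohesin unless you remove it with an hour in high salt at 32°C. Both your batches hydrolyze normally and have a steady ATP supply, so nothing holds them at that stage. Keep your protocol. Divide retained DNA by input, subtract the no-nucleotide background, and check that the beads captured similar amounts of cohesin. If the batches agree within your usual replicate variation, switch over.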